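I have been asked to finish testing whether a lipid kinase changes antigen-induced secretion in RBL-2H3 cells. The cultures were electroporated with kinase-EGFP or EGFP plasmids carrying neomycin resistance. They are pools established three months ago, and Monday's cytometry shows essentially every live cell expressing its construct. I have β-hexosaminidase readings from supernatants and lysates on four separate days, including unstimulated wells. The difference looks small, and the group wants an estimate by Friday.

My first question is which cells supplied the enzyme. A well reports secretion from everything in it, so in a transient transfection with only half the cells expressing, I would see about half the true effect. In that case I would consider 0.6 mg/ml G418 from 24 to 48 hours after electroporation, for both construct and control, to enrich the expressing cells.

These are established pools, however, and Monday's measurement says that virtually all the cells express. There is no sizeable negative population to remove, and another day of drug would uncover nothing. I can analyze the plates I have.

I will subtract blanks, account for the volumes sampled, and divide each well's supernatant activity by the sum of its supernatant and lysate activities. After checking spontaneous release for both pools, I will calculate the kinase-minus-control difference within each day and report its mean and confidence interval across the four days. If the difference is small, I will report it as small for these pools under this stimulation.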